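Push living cells beyond what they tolerate, and their injury can look just like the specific effect you came to measure.

Neuroscientists meet this when they deliver a gene for a harmful protein into one nerve pathway and find the protein in the next neurons along. Has it travelled? Possibly the degenerating endings just released the delivery vector. A harmless marker control can't tell you, because its nerve endings stay intact.

Cell biologists meet it when they use a protein fragment to pull the scaffold AKAP9 off the Golgi in sensory neurons, then film for days to see whether axons sprout. The fragment shortens survival, so deaths swell the tally of failures. Both experiments risk crediting a mechanism with the work of damage.

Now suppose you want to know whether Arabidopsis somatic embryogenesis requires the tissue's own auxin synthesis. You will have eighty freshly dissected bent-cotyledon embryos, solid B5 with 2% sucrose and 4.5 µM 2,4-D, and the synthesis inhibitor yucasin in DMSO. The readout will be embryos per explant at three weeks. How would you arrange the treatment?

You are hoping for an absence, and dead tissue will always give you one. Yucasin is your fragment, and the embryos are your axons. Your DMSO plate resembles the harmless marker, since it never suffers the damage. You could therefore mistake a partial requirement for a complete one.

Here is something no analogy would tell you. These explants can all die if they meet yucasin straight after dissection, but survive if given a day first. We have one laboratory's word for this, and no explanation.

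So plate all eighty without inhibitor. On day 1, move them to 50, 100 or 150 µM yucasin, or to 0.1% DMSO. Track survival separately from yield, and leave any zero uninterpreted until you know that the explants lived.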